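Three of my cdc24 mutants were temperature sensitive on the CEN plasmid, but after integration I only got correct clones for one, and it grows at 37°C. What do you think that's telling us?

Most likely the plasmid was affecting the phenotypes. CEN plasmids can reach several copies under selection, so the two missing alleles may be too weak to support life at single copy. A few failed integrations don't prove that, though.

The third needs a different explanation, since fewer copies should make it sicker. I'd first suspect that recombination left out the causal mutation or retained a wild-type copy. Sequence the whole integrated ORF and check for duplication, because correct junctions exclude neither. If it is right, the plasmid may have expressed poorly from a clipped promoter, or the strain backgrounds may differ. Retransform a sequenced plasmid into the shuffle strain to confirm the original phenotype, and test several independent integrants beside it at 33, 35, 37 and 38°C. The cooler plates are worth including because an occasional allele fails at 35°C yet grows at 37°C, possibly through heat-induced changes in membrane lipids, though that may not apply to cdc24.

For the missing two, integrate into a diploid, confirm the mutations, and dissect at 23°C. Two live spores per tetrad, neither carrying the allele, indicate lethality, while four mean you can test your new haploids straight away. Put the marker close to the mutations and skip or soften the transformation heat shock.

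If they are lethal, you can still use the plasmid versions over the deletion, with a matched wild-type plasmid control. If you simply need a reliable chromosomal ts allele, request cdc24-4.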